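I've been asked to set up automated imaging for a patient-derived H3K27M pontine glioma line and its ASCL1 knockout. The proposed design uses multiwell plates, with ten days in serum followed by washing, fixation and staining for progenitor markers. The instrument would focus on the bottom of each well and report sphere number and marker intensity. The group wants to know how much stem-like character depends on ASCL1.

I need to change the date first. DIPG-XIII, a line of this kind, attaches in serum with or without ASCL1. Only after two to three weeks of increased death do controls regrow spheres, while knockouts fail to. I should expect that course here and confirm it on a couple of plates. A day-ten scan could make a complete dependence look slight.

The wash is my other problem. The returning spheres float, so washing would remove what I most need to measure.

My working order will be as follows.

1. I'll ask for cells with no serum history as a safeguard, since previously selected spheres reappear within days.

2. I'll seed dissociated cells at about 40,000 per square centimeter in high-glucose DMEM/F-12 with 10% fetal bovine serum, which is one reasonable starting point. Wells in stem medium will expose any general growth defect.

3. I'll feed by hand, return floating cells, and carry on through the die-off.

4. I'll scan live wells weekly at several focal heights. The main count will come at weeks four to five, calculated as mean spheres per field times well area divided by field area.

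5. I'll collect spheres before any wash and stain them apart from the attached layer, including ASCL1 in both. By about ten weeks, attached DIPG-XIII controls have nearly lost it and resemble knockouts in expression.

6. I'll replate attached cells from unfixed wells in stem medium before calling the genotypes equivalent. In DIPG-XIII, controls rebound quickly and knockouts recover late or never.

7. If the genotypes differ, I'll request a guide-resistant ASCL1 rescue, allowing for partial recovery.

An empty image won't tell me whether progenitors matured, died or stopped cycling, so I'll label the output "sphere regrowth." Should controls produce nothing by about week ten, I'll propose a different assay. For now, I'm booking five weekly live scans and cancelling the day-ten fixation.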